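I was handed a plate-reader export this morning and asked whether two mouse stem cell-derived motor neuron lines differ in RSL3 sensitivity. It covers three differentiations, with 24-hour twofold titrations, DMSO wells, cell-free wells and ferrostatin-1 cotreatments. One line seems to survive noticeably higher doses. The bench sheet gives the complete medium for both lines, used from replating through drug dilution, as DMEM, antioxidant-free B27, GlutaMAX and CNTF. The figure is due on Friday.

An RSL3 survival curve reflects the medium as well as the cells, because additives such as β-mercaptoethanol can prevent killing even though the drug targets GPX4 directly. That would matter if either line had been dosed with the thiol present or carried over. Accounts of this protection conflict, so in that case I would check with matched wells containing and lacking it.

Here the complete recipe has no thiol supplement, and it covers both the cultures and the dilutions. I have nothing to remove, and I can analyze the export normally.

I will convert each reading to percent viability with 100 × (treated − blank) / (vehicle − blank), using that line's DMSO wells. Next I will fit an EC50 for each line in each differentiation and compare the log values, counting differentiations as my replicates. I will also make sure ferrostatin-1 prevented the death. If the shift holds across batches, Friday's figure will show that one line is less sensitive to RSL3, with the EC50 ratio and its confidence interval.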